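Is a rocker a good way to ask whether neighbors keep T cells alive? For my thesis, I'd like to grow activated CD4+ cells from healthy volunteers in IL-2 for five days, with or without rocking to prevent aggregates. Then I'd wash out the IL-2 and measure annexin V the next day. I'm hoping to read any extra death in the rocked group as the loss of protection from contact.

A rocker can limit aggregates, but your two groups may enter the washout in different states. Activated human CD4+ cells can carry less CD25 and ICAM-1 after days of rocking, even in medium containing IL-2. Since CD25 helps cells capture scarce IL-2, crediting all the extra death to missing neighbors could exaggerate their role.

Experience differs across labs, so build the marker measurement into your experiment. Take three or so volunteers to start. Split each activated culture into the same type of plate, one rocked and one stationary, filled, seeded and fed alike. If you normally use another stationary format, run that too. Before washout, check that rocking has reduced aggregates without already killing cells.

Measure both proteins on days zero, two and five, including intensity across every live cell, since percent positive can hide a decline. Compute log2(rocked intensity / stationary intensity) per volunteer, and let the average and variability guide your final sample size.

Should neither marker move, keep your design and say so. Should only the format matter, stick to one plate type. Should rocking push either up or down, write that survival may reflect agitation and cell state in addition to contact.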